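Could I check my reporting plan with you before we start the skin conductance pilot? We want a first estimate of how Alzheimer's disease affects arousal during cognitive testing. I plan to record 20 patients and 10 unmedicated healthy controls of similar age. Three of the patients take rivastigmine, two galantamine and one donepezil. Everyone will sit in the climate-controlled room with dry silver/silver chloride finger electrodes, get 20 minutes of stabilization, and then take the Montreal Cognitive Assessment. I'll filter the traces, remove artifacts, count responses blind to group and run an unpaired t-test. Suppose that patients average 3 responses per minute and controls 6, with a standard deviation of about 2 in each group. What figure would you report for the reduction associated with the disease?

The cholinesterase inhibitors deserve a look, because sweat glands are driven by acetylcholine and only patients take these drugs. However, they should increase sweating, which would tend to shrink your difference. Only six of the twenty patients are treated, so even a rough drug effect of one or two extra responses per minute would shift the patient mean by just 0.3 to 0.6. To conceal another 1.5 responses per minute of reduction, the drugs would have to add five per treated patient, which is implausible with a group mean of 3 and a standard deviation of 2.

Dry electrodes also rely on sweat to establish contact, so they could miss small responses on drier skin. They would have to miss half the patients' responses to explain the gap. That is unlikely after 20 minutes of settling in a controlled room, and a deep breath before testing will help confirm that responses register.

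I would report a reduction of 3 responses per minute, or about 50%, with a 95% confidence interval of roughly 1.4 to 4.6 responses per minute (t about 3.9, 28 degrees of freedom). Give the result for the fourteen untreated patients alongside it, but I would expect that to be similar and would not adjust the headline figure.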